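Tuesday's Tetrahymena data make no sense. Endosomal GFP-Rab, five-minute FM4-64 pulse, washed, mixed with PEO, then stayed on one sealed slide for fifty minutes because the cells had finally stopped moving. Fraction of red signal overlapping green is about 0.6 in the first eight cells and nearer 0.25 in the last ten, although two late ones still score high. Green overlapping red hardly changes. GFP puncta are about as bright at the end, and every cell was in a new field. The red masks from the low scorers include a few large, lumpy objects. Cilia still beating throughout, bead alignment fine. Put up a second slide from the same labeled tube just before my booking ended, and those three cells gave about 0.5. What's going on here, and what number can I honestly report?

Those lumps are probably multivesicular phagosomes, possibly a stress response. They accumulate FM4-64 and appear in more cells with time under the coverslip, especially in PEO, which fits your fresh mount scoring 0.5. If GFP-negative, they inflate the red total, lowering only red-on-green overlap. Hypoxia, compression or normal trafficking into food vacuoles may contribute.

1. Plot overlap against time since mounting, and check whether the lumps are internal vesicle-filled bodies, surface debris or normal posterior endosome clumps.
2. Screen every cell in red with GFP hidden. Capture and quantify only those with few or no multivesicular bodies.
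3. Repeat with fresh mounts every ten minutes alongside one aging slide. A decline in both indicates trafficking, while a decline only on the old slide implicates mounting.

Report the screened cells' value, probably 0.5 to 0.6, as preliminary, stating cell and slide counts, time window, exclusion rule and number rejected. Disclose the later 0.25, but don't pool affected cells with the rest.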